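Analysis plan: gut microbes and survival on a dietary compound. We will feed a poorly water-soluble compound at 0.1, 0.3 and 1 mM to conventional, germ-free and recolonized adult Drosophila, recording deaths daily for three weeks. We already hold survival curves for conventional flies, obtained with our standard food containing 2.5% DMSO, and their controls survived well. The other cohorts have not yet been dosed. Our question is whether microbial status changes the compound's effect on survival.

All arms will receive 0.25% DMSO, and the conventional curves will be collected again at that level. The standard 2.5% can itself kill germ-free adults while sparing conventional ones, which would mimic microbial detoxification. Adding a solvent-free arm would expose those deaths but leave the dose response unrecoverable.

Stock concentration will equal the final dose divided by 0.0025, giving 40, 120 and 400 mM stocks, each added at 250 µL per 100 mL of food. We will confirm complete dissolution before filter sterilization and lower the top dose if necessary.

Because support for 0.25% comes from one strain, we will first pilot it against solvent-free food in germ-free flies, on our diet, for three weeks, scoring each sex separately.

Every microbial condition will have vehicle and solvent-free controls, since recolonization does not guarantee tolerance. The analysis will begin with these pairs. If vehicle survival falls short in any condition, we will reduce DMSO throughout and repeat. Otherwise, we will estimate compound effects against each condition's own vehicle and compare those effects across conditions.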